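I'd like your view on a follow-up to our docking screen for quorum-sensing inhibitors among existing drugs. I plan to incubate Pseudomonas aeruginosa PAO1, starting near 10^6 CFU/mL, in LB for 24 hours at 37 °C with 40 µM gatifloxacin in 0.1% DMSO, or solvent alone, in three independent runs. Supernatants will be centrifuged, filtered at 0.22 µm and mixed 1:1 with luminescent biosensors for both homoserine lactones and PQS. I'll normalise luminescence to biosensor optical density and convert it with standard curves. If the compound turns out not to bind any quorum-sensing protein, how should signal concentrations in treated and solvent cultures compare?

Before considering binding, look at what this dose does to the culture. Gatifloxacin is a fluoroquinolone antibiotic that poisons DNA gyrase and topoisomerase IV. At about 375 g/mol, 40 µM is 15 µg/mL, whereas its minimum inhibitory concentration for PAO1 is roughly 1 to 2 µg/mL. For growth effects to be negligible, you would need to be well below that value, and you are around ten times above it.

An inoculum of 10^6 CFU/mL will therefore be arrested and largely killed, while the solvent culture reaches a few times 10^9. That leaves at least a thousandfold difference in producing cells, and the treated culture will never reach the density at which signal synthesis accelerates. A resistant mutant could occasionally grow out, but that is unlikely at this dose and inoculum. Normalising to biosensor optical density does nothing to correct for the missing PAO1.

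The drug will also pass through the filter and reach the biosensors at about 20 µM. That is enough to inhibit typical Escherichia coli or Pseudomonas reporters, so luminescence could be distorted in ways that neither optical density nor drug-free standard curves will correct. It makes the numbers less reliable, although there will be little signal to detect anyway.

Even with no binding to any quorum-sensing protein, expect homoserine lactones and PQS to be far lower in treated cultures, probably near or below detection. This would look like powerful inhibition while telling you nothing about the docking prediction. Determine the inhibitory concentration in your LB conditions, choose doses that leave growth curves and viable counts unchanged, and compare signals at matched PAO1 density. Spike the standards with matching drug concentrations or measure signals by LC-MS. Include another fluoroquinolone as a comparator, since subinhibitory DNA stress can itself alter signalling, and use a direct binding or enzyme assay to test the proposed target.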